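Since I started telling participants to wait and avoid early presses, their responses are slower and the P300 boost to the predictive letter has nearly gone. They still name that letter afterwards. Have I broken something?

Probably nothing technical, but you have changed the task. People still learn the letter, as their reports show, but "wait" encourages them to stop using it to prepare and simply react to the target. The P300 boost seems to track cue use on each trial, so it can fade with knowledge intact. This may not hold in every task, so check it in yours.

I'd work through it in this order:

1. Compare the RT advantage for predicted over unpredicted targets before and after the change, if you have both trial types. If it has shrunk, they are using the cue less. If it is intact and everything is slower, they are just more cautious, and the ERP deserves a closer look.

2. Overlay the old and new cue waveforms at Pz and Cz. Similar early visual responses with a smaller P300 and less negativity before the target would support reduced preparation. A later P300 may have slipped out of your window. If the occipital P1 and N1 have also shrunk, check triggers and trial counts.

3. Reanalyse the old data without trials containing early presses, including RTs under about 150 ms. Movement activity can overlap the cue P300, so some of the original boost may have come from the presses themselves. If it survives, that is much less of a worry.

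4. In the old data's later blocks, compare predictive and other letters matched within person on target RT (within 5, 10 and 15 ms), if enough trials overlap. Then compare the fastest and slowest thirds of predictive trials. If the boost vanishes with matching but reappears for fast versus slow, read it as cue use and measure knowledge from their reports. If it survives matching, it reflects more than speed.

5. Pilot wording that restores the urgency, such as "Respond as quickly as you can once the target appears." Give a brief "Too early" message only after actual anticipations, and tolerate a few percent. If people remain slow, add a deadline near the 80th percentile of their practice RTs, or a small speed bonus. Four or five people should show whether speed recovers, though judging the P300 will take more.

If that fails, return to the original instructions and drop anticipations in analysis. Either way, put the wording on screen so everyone gets the same emphasis, and keep the two instruction groups identifiable rather than simply pooling them.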